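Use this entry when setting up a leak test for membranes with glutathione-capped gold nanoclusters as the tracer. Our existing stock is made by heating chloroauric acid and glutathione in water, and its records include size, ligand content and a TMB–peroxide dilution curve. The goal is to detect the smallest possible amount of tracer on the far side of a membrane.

1. Remake the tracer, adding NaOH to pH 10 before heating at 70 °C for 24 hours. Unadjusted mixtures sit near pH 2 and yield clusters roughly thirtyfold less active, so small leaks could go unseen.
2. Develop samples with TMB and 1 M peroxide near pH 3, since neutrality weakens the response.
3. Compare both stocks at equal gold by blank-corrected initial slope at 652 nm. Size and ligand content hide the difference, and supporting evidence is limited.
4. Recalibrate in your test fluid, because the old detection limit describes the slower catalyst.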